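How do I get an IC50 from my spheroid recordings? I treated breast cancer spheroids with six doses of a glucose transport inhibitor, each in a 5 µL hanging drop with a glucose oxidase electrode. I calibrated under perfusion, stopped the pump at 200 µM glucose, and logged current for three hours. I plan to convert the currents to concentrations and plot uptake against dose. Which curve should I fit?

Best answer: A logistic curve is fine, but check the uptake values first. Your electrode detects hydrogen peroxide, which can build up once pumping stops and hide glucose loss. That bias need not be equal across doses, so it can shift your IC50.

Some setups escape this. Repeat your protocol with enzyme-free, hydrogel-coated electrodes and spheroid-free drops, calibrating before and afterward. Keep your conversion if enzyme-free current stays comparatively small and the blanks read correctly, allowing for evaporation. If peroxide is substantial, do this:

1. Measure its clearance constant, kP, by stopping flow on peroxide alone.
2. Estimate volume V from drop height, starting at V0, and correct background-subtracted current: y = I·V/V0.
3. Fit y = a·exp(−kP·t) + c·exp(−kt) over hours.
4. Calculate the tissue constant, kS ≈ k − S/(F·V0), using calibration slope S and Faraday's constant F. This assumes a thin coating collecting half its peroxide.

Fit your dose curve to kS relative to untreated controls. The model assumes well-mixed drops and first-order uptake, and lacks independent validation, so assay harvested drops too.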